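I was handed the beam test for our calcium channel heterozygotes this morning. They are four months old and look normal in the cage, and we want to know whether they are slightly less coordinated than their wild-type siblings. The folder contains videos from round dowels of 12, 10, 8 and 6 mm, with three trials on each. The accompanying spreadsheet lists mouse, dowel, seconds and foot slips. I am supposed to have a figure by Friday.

The spreadsheet has no column for how the mouse crossed. A mildly affected animal might crawl at walking pace, and gripping the dowel could conceivably spare it slips too.

So I will start with coded videos and fixed rules. Stepping on top with the belly raised is walking, dragging the belly or hugging the sides is crawling, and falling, jumping or needing rescue is failing. Each mouse gets a score of walks divided by all attempts.

For each dowel, I will compare how many mice per genotype walked at least twice, using Fisher's exact test at 0.0125. I need all four sizes, since the groups might separate only at 10 and 8 mm, or only at 6 mm. Seconds and slips come afterward, split by style.

Labs disagree on whether crawlers keep pace, so I will check our crawls against our walks on matching dowels. If heterozygotes crawl more, I will want weights, wire hanging and ladder stepping patterns before blaming coordination.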